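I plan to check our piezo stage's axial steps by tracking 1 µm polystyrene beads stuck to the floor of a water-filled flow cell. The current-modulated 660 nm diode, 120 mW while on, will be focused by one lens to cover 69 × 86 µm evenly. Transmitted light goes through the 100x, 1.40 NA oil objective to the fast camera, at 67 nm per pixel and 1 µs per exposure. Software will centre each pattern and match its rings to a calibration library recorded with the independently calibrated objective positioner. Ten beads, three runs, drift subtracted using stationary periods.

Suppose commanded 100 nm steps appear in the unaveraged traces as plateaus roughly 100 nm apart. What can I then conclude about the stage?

My first question is whether a microsecond supplies enough light. At 120 mW it delivers roughly 4 × 10¹¹ photons over about 1.3 million pixels, or 300,000 each. Even if only a few percent are detected, shot noise is around 1%, and each ring pattern spans many pixels. Plateaus visible without averaging confirm that noise is not hiding the steps.

Next I ask what ring matching relies on. It was developed for uniform, rigid microspheres whose patterns change reproducibly with defocus, and these polystyrene beads qualify. With tethered beads, motion through water must be corrected for refractive index when calibration moves an oil objective. Here, though, the beads stay on the glass. Moving the stage and moving the objective both change the same oil gap, so no such correction applies. The positioner's independent calibration also keeps the comparison from being circular.

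I would conclude that the stage makes axial steps of about 100 nm as commanded, over the range and direction tested. I would quote the mean plateau spacing and its scatter, with absolute accuracy limited by the objective positioner's calibration.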